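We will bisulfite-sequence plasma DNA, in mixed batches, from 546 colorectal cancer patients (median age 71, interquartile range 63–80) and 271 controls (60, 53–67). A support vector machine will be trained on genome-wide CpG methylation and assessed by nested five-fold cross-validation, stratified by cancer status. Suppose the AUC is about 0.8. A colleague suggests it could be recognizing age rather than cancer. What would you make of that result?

You can size up your colleague's suggestion from the ages alone. The interquartile ranges imply standard deviations of roughly 13 years in cases and 10 in controls. With an 11-year gap and approximately normal distributions, simply ranking people by age would give an AUC of about 0.75.

Your classifier probably has access to much of that information. Methylation changes with age at many CpGs, and plasma DNA comes mostly from blood cells, where those changes are well established. Even estimating age with an error of five years or so would give a rough AUC of 0.73. Tumour DNA, by contrast, may be scarce in early disease. Mixed batches protect against processing artefacts and nesting protects against tuning bias, but the age difference persists in every fold.

I would therefore not take 0.8 as evidence of useful cancer detection yet. Age could supply most of the separation above chance, and performance among people of the same age will probably be lower. There may still be real cancer signal, but AUCs aren't additive, so you cannot isolate it by subtracting 0.75.

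Calculate the actual age-only AUC, then test whether adding methylation improves on it in the same outer folds. Check whether held-out scores rise with age among controls, and evaluate them in closely age-matched cases and controls, where your overlap is good at roughly 60 to 70. Ideally, retrain with age matching or weighting too. An AUC that stays near 0.8 after matching would answer your colleague, while a fall towards 0.5 would show that the model mostly recognized age.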